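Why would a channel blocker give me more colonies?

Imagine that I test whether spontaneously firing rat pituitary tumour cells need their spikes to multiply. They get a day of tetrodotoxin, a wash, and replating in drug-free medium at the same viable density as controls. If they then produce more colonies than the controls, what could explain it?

Your colonies would have grown after the block ended, so they wouldn't show that silence promotes growth. Excitable mouse small-cell lung cancer cells can show this increase, yet continuous block suppresses their colonies. Even there the cause is unknown, with rebound firing and better replating survival both possible. Pituitary cells may or may not behave alike.

Compare vehicle, 24-hour block with washout, and block maintained throughout, using identical washes and equal viable seeding. Confirm that the drug stops your cells' spikes, and let the maintained arm decide whether growth needs them.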